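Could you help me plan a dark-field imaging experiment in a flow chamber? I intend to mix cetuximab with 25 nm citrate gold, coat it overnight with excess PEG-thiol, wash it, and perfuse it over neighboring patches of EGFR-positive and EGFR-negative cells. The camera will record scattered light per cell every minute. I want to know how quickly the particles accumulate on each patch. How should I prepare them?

Anchor the cetuximab through a sulfur-terminated PEG linker. Unmodified cetuximab can be undetectable after your coating and wash, even though it goes on first. Gold scatters light with or without antibody, so the camera could be following little more than PEG-coated particles.

1. Combine 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate (OPSS-PEG-SVA) with cetuximab at a 2.5:1 molar ratio in HEPES-buffered saline, pH 8.6. Leave it overnight at 4 °C.
2. Add 10 antibodies per bare particle and mix for two hours at 4 °C. Expect to keep about five. Adding more may aggregate the gold.
3. Backfill with a large excess of 5 kDa methoxy-PEG-thiol overnight at 4 °C, then wash by centrifugation.
4. Find the particle molarity from absorbance at 450 nm, using 1.1 × 10⁹ M⁻¹ cm⁻¹.
5. Strip an aliquot with DTT, heat it with SDS at 95 °C for 15 minutes, and pellet the gold. Quantify the supernatant by SDS-PAGE against unmodified and PEGylated cetuximab. Divide moles of antibody by moles of particles, reporting an empty lane as below the faintest visible standard.
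6. Before perfusing, confirm on an EGFR dot blot that the washed conjugate binds more than antibody-free particles do.

Results with plain adsorption differ between labs, so put your original preparation on that blot too. Adsorb cetuximab to a small batch, finish half with PEG-thiol and half with Tween-20, and wash both.

If both halves bind well, you can keep the simpler recipe. If only the PEG-thiol half fails, less thiol is worth a retest, and if both fail, so is a different adsorption pH and input. After either failure, run the chamber with the linked conjugate.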